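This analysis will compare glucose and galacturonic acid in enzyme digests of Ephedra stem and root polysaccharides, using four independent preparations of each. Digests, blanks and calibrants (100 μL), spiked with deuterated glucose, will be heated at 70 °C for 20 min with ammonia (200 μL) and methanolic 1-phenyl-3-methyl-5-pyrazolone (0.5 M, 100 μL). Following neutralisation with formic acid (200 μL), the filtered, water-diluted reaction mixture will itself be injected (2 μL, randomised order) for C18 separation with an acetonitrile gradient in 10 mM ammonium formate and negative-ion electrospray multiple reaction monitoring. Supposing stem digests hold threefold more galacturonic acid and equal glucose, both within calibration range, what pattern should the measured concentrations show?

Injecting the mixture without extraction leaves a lot of free label in it. You add 50 μmol to a final 600 μL, so 2 μL carries at most roughly 170 nmol, and less after dilution. That could distort peaks or suppress ionisation. However, the free label normally separates from the doubly labelled sugars on C18, and dilution leaves little methanol to spoil their focusing. Every digest and calibrant also carries essentially the same excess, so residual suppression should cost sensitivity without favouring either tissue. Randomised injection keeps gradual source fouling from tracking with stem or root.

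Deuterated glucose also corrects galacturonic acid imperfectly, because the two derivatives elute at different times. To erase a threefold difference, though, something specific to stem digests would have to cut the relative galacturonic acid response by about two thirds. That is unlikely in diluted samples dominated by identical reagents, and the galacturonic acid calibrants already account for its own labelling yield and response.

You should measure about three times as much galacturonic acid in stem digests as in root digests, with approximately equal glucose, after blank correction. Omitting the extraction should not change that pattern.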